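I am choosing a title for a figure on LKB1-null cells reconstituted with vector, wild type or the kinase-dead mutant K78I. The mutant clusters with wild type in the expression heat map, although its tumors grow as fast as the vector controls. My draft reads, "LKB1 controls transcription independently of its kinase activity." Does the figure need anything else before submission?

Your mutant is K78I, which reportedly retains about a tenth of normal activity. It can restore transcription, and even anti-PD-1 sensitivity, while leaving growth unchecked, so your heat map suggests that little activity is needed. Add inactive D194A at matched protein levels, and measure phospho-SIK with an assay sensitive below 10% of the wild-type signal. Expect D194A to cluster with vector. Your title is supported only if it also rescues. Until you know, write, "Hypomorphic LKB1 restores transcription but not growth suppression."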